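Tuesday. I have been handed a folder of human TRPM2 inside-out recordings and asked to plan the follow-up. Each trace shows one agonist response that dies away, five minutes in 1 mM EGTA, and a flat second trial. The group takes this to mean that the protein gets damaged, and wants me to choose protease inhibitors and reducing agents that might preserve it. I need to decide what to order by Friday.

Before buying anything, I should ask whether these channels are merely stuck. That EGTA leaves about 1 nM Ca²⁺, and inactivated human TRPM2 apparently grips Ca²⁺ tightly enough to stay shut there. I need low picomolar levels, so I will wash with 10 mM CDTA at pH 7.1, omitting Mg²⁺ (it competes for the chelator) and ADP ribose (it favors the trapped state). The evidence is qualitative, so I will try equal periods of EGTA and then CDTA on the same patch. Even partial recovery in CDTA alone would argue against damage in that fraction.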